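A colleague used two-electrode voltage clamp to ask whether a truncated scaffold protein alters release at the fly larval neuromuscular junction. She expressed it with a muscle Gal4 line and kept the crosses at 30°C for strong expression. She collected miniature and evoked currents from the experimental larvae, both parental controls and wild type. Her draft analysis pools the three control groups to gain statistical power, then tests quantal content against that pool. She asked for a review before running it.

The controls should stay separate, because a muscle driver can change transmission by itself. In voltage recordings after rearing at 30°C, it can lower quantal size by a third or more and raise quantal content by about half, leaving the evoked response nearly normal. Clamping the muscle does not undo a change in release. A construct that prevents this increase could resemble the driverless controls, so either pooling or demanding a difference from each control could hide it.

I recommend the following analysis.

1. Confirm that all four genotypes were reared together and that the driver control is heterozygous.
2. For each junction, divide mean evoked current by mean miniature current to obtain quantal content.
3. Compare the driver control with wild type to see how much it is already compensating.
4. Test the experimental larvae against the driver control. Separately, test the transgene-only larvae against wild type for leak or insertion effects.
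5. Divide experimental quantal size and content by the driver values to get m and q. If m falls, q near 1/m means full compensation, q between 1 and 1/m means partial compensation, and q at or below 1 means none was added. If m stays near 1 while q falls, consider both lost compensation and lower baseline release.
6. Repeat any deficit with larvae reared at 25°C, verifying that the construct is still expressed. Heat combined with impaired receptors can defeat compensation even when no homeostasis gene is affected.
7. Before claiming such a gene, show that a comparable receptor impairment is compensated under the same conditions. Also check bouton number and input resistance, which can fall with heat.

The rough sizes above rest on one laboratory's voltage recordings, and the mechanism is unknown. Step 3 will show how large the offset is under clamp.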